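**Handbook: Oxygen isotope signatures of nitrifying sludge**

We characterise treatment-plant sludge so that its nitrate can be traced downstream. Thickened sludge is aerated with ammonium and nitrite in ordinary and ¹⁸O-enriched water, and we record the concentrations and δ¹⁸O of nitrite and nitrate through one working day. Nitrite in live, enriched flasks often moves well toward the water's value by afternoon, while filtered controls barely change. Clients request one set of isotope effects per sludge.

The telling detail is how quickly live flasks put water oxygen into nitrite. Ammonia oxidation supplies some, but cells may also be speeding up exchange. Exchange that is modelled incorrectly can make fitted isotope effects vary with enrichment, which true effects never do.

1. **Divide each sludge among four waters in triplicate.** Use unlabelled, +25, +55 and +110‰. Shared sludge keeps batch differences from imitating a trend, and intermediate waters show whether a difference is systematic.

2. **Balance every nitrite source and sink.** Include production from ammonium, constrained by the concentration data, so it is not counted as exchange. Write exchange as k(δwater + εeq − δnitrite). Fix εeq at the abiotic value, about 12‰ at 30°C, and make k the filtered-control rate plus a fitted biological rate.

3. **Describe fresh nitrate as ⅔δnitrite + ⅓δwater − E.** Two atoms come from nitrite and one from water, so their isotope effects combine as E = ⅔εoxidation + ⅓εwater.

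4. **Fit flasks individually and graph all parameters against water δ¹⁸O.** This step matters most. Include E, which can be precise and still biased. Merge flasks only when the graphs show no trend, because a combined fit of the lightest and heaviest waters can look good while averaging in the error.

5. **If values drift, repeat the fits at several fixed k values common to all flasks.** This tests whether a different exchange rate is enough. It may cure one parameter only.

6. **Permit both signs and compare posteriors with priors.** An imposed sign proves nothing, and an unchanged distribution means the data added little.

7. **Quote unresolved drift as model uncertainty.** For river tracing, prefer near-natural-water values and supply the entire range for sensitivity tests. Use heavy flasks mainly for k, and reassess it for the river's far lower biomass.

The evidence for this drift comes from limited anammox work, and its cause is unproven. Step 4 checks whether it occurs in your sludge. Unlabelled flasks are not guaranteed to be free of bias.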